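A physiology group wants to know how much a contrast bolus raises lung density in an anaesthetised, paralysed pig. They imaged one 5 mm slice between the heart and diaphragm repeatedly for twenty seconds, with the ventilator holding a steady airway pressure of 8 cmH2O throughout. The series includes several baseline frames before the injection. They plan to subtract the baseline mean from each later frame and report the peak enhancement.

The airway pressure stays constant in a paralysed animal, so no breath occurs between the frames being compared. To see why that matters, consider what a fixed plane records.

Let density rise cranially by g HU/mm. If the lung shifts caudally by d mm, the plane shows tissue that is g × d denser than the tissue it originally held. Hence observed change = tissue change + g × d, which rearranges to tissue change = observed change − g × d.

During ventilation, d is typically a few millimetres, and g above the pig diaphragm is roughly 3 HU/mm. Inspiration therefore imports denser lung and makes the measured fall conservative. Laboratories disagree about this gradient, so anyone relying on it should measure it across neighbouring slices.

Here, respiratory displacement is zero, and the product vanishes whatever g may be. The planned subtraction is right. Exclude large vessels and bronchi, average the baseline frames, subtract that value from each subsequent frame, and report the largest difference as peak enhancement.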